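Can a larger sample rescue a measurement made too late? Consider mutant mice whose poor coordination shortens their stay on a rotating rod. After earlier sessions they can match normal mice, possibly by compensating through practice, and testing more trained animals leaves that bias intact. Wherever subjects adjust to a challenge, replication only sharpens the estimate of their adjusted state.

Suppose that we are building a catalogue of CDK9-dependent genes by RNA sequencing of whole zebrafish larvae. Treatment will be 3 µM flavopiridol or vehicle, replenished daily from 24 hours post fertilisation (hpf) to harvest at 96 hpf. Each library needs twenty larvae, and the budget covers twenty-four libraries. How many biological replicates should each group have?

Twelve per group at harvest is tempting, but these larvae resemble the trained mice, with days of drug in place of practice and expression in place of time on the rod. Genes that responded and recovered would drop out of the catalogue.

Here the error can also reverse a result. Despite replenishment, phosphorylation of CDK9's target, polymerase II Ser2, can normalise by 96 hpf as Cdk9 protein rises, possibly through feedback. By then gata4, reduced earlier, is elevated, and would be listed as repressed by CDK9. Human cancer cells given other CDK inhibitors can show transcript rebound even while phosphorylation is low.

Spend the libraries on three replicates per treatment at four times, such as 28, 48, 72 and 96 hpf. Raise enough siblings to blot for phospho-Ser2 at each. Build the candidate list from the earliest time with phosphorylation clearly below same-age controls, and flag later reversals as possibly compensatory.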